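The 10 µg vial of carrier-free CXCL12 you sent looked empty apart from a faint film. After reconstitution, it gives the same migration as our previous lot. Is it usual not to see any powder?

Yes, that's normal. Ten micrograms is very little protein, and without a carrier to add bulk, it often dries as a faint film or is invisible. Migration matching your previous lot is good evidence that you recovered it and it's active.

With future vials, spin briefly before opening and rinse the walls gently as you reconstitute. Store single-use aliquots in low-binding tubes at -80 °C, adding 0.1% BSA if your assay allows, to limit losses to plastic.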